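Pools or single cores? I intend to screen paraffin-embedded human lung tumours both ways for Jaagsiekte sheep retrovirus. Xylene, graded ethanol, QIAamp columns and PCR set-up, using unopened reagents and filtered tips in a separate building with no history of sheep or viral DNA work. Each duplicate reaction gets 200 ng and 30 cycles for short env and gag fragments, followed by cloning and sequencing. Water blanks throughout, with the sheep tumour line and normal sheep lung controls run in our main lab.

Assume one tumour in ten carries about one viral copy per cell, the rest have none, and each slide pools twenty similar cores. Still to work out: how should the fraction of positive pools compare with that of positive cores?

I'll begin with the sampling. If tumours are grouped at random, a pool is negative only when all twenty cores are negative. That probability is 0.9 to the twentieth power, or about 12%, and the average pool contains two positive cores.

Could dilution hide them? A 200 ng reaction represents roughly 30,000 cells, so a positive core supplies about 30,000 viral copies, and a pool with just one positive core supplies about 1,500. Fixation damages templates, but short amplicons limit that loss. If roughly a tenth remain amplifiable, I have 150 copies, and thirty reasonably efficient cycles would give several to a few tens of nanograms, enough to detect and clone. If only a hundredth survived, the weakest pools could be missed on a gel. That makes badly degraded blocks a limitation, but most positive pools contain two or more positive cores, and I would not expect dilution to erase the difference.

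I also have to consider sheep DNA, because its multiple endogenous relatives of this virus could amplify and mimic infection. To distort these fractions, though, it would have to reach a sizeable share of samples in amounts detectable after only thirty cycles. Extraction and set-up use unopened reagents in a building without sheep or viral work, and the sheep controls stay elsewhere, so I see no credible route. Water blanks would reveal widespread contamination, and sequencing would help distinguish endogenous sequences or carryover from the control line.

I therefore expect about 88% of pools to be positive, against about 10% of single cores, nearly a ninefold difference arising simply from pooling. Poorly preserved material could pull the pool figure down somewhat. Pools will tell you whether the virus is present in the collection, but I would use single cores to estimate prevalence, since nearly every pool would need splitting anyway.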